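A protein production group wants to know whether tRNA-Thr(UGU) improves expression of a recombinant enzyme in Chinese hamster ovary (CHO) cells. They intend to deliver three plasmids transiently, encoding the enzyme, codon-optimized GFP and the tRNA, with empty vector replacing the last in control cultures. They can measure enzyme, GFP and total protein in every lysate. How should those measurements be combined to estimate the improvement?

Start with what produces each signal. Let d represent plasmid delivery and m the amount of lysate assayed. Let the tRNA multiply enzyme output by a and GFP output by b, both per unit of cell protein. Omitting constants, the signals are:

Enzyme: E = d × m × a

GFP: G = d × m × b

Total protein: P = m

In control cultures, a and b both equal 1.

The ratio E/G is attractive because d and m cancel. What remains, however, is a/b, which is the desired answer only when b equals 1. A rising reporter shrinks the estimate by its own fold change, and an equal rise in both proteins would hide the benefit entirely.

Can b be assumed to equal 1? In transiently transfected HEK293 cells it cannot, because tRNA-Thr(UGU) raises codon-optimized GFP even though that gene has almost none of the matching ACA codons. Whether CHO cells respond likewise is not established, but inspecting codons clearly cannot certify a reporter.

Divide by total protein instead. This gives E/P = d × a and G/P = d × b, keeping the two responses apart. Delivery remains in both expressions, so average independent transfections and calculate:

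a ≈ mean E/P with tRNA ÷ mean E/P with empty vector

b ≈ mean G/P with tRNA ÷ mean G/P with empty vector

To examine the reporter directly, transfect CHO cells with GFP and no enzyme plasmid, adding either the highest planned tRNA dose or an equal mass of empty vector. Compare G/P across independent replicates. A reproducible difference means GFP cannot be assumed neutral. The ratio becomes reasonable if neither the tRNA nor the enzyme construct changes GFP output.

Until that has been shown, quote a as the improvement per total protein and list b beside it as a separate result.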